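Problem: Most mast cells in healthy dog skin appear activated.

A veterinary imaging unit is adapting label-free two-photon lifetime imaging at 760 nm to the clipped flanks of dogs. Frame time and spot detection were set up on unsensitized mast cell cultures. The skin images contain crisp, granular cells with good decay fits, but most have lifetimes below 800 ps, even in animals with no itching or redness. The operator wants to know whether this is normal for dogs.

Likely cause: The settings may be missing long-lifetime cells. These are the brighter cells in unsensitized culture, but in living human dermis the short-lifetime cells outshine them about 2.5 to 2.7 times. That ratio comes from one instrument and its cause is unknown, so measure it in dogs. Good fits say nothing about cells that were never detected.

Remedy:

1. Establish a safe power for this skin, allowing for pigmentation, and hold it fixed. Signal scales with power squared, so photons/mW cannot be transferred between powers.
2. Search near superficial dermal vessels for granular cells roughly 10 µm across. Inspect faint, round cells in gaps in the collagen second-harmonic image. The human search depth of 80–120 µm may need adjusting.
3. Fit two exponentials and calculate τm = (a1τ1 + a2τ2)/(a1 + a2), where a denotes amplitude and τ lifetime. Begin with groups above 1,000 ps and below 800 ps, then examine your own distribution.
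4. Check each candidate's morphology. Elastin lies near 1,600 ps, and dendritic cells and some macrophages overlap with mast cells in lifetime.
5. Record pilot counts for both groups at matched depths with identical binning.
6. Set exposure to pilot time × required photons / pilot photons, using the dimmer group. For example, if 6 seconds gives half the binned photons your fit needs, use 12 seconds, within safe exposure limits. Set the detection threshold to retain this group.
7. Rescan several fields with still longer exposure and a lower threshold. A rising long-lifetime fraction means cells were being missed, so adopt the more sensitive settings and check again.

Only then estimate what is normal for dogs. Report the proportions as lifetime groups, because a short lifetime in tissue does not prove activation.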